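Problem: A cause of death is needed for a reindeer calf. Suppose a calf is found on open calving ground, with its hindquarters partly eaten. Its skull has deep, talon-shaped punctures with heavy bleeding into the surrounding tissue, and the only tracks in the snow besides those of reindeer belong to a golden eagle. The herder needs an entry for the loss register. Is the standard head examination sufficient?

The heavy bleeding around the skull punctures shows that the calf was alive when it was struck. That separates these wounds from damage done by a bird feeding on an animal already dead. The skull is also where eagles are reported to puncture hoofed prey, and the tracks agree with the wounds.

A head examination becomes misleading when it finds nothing and the examiner dismisses the eagle for that reason. Some captive Arctic foxes killed by golden eagles have unpunctured skulls, with the wounds lying across the back of the neck and shoulders. Some have feathers in the mouth, which are a clue without being proof. Such cases are the reason for opening the jaws and skinning further back.

Here the standard examination has already found the fatal injury, and nothing in the mouth or over the shoulders is needed to interpret it. Photograph the punctures, bleeding and tracks with a scale, note the ear tag and location, and register the calf as killed by a golden eagle.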